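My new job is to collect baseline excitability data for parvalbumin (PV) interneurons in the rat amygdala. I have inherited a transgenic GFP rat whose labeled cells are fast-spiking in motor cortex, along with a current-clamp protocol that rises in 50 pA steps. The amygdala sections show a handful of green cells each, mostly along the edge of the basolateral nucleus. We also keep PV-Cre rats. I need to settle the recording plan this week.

A transgene often labels only a subset of neurons, and which subset it labels can change between regions. My handful of peripheral cells could therefore be another cell type altogether. Widening the motor cortex ranges would not cover that. In mice, the G42 line marks fast-spiking cells in neocortex, yet its sparse piriform cells adapt strongly, with roughly 450 MΩ resistance, 1 ms spikes and a 70 Hz ceiling. Those figures rest on limited evidence from young mice and cannot predict my rats, so I need to establish identity myself.

First, I will compare green cell density and position with PV immunostaining in the amygdala of several animals. A large shortfall or a displaced distribution strengthens the warning.

Second, I will measure each cell's input resistance with a small pulse and set the increment to the desired voltage change divided by that resistance. At 450 MΩ, the inherited 50 pA would move the membrane over 20 mV, whereas 10 pA gives 4.5 mV. For such cells I will use 5–10 pA for passive properties and about 10 pA near rheobase. Sampling at 20 kHz handles 1 ms spikes, but I will choose 50 kHz to cover fast-spiking controls.

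Third, I will patch green neocortical cells in the same slices. If they are normally fast-spiking, poor tissue or technique is unlikely to explain slow amygdala cells.

Fourth, I will record amygdala cells labeled through PV-Cre as my local benchmark. For all cells I will extract resistance, time constant, rheobase, half-width, maximum rate, last/first interspike interval ratio, sag and interval variability. I will standardize each as z = (value − pooled mean)/standard deviation, then cluster with Ward's method.

Finally, I will stain the green cells for PV. If they lack it or cluster apart, they cannot supply our PV baseline, and I will use the Cre rats after checking their staining too.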